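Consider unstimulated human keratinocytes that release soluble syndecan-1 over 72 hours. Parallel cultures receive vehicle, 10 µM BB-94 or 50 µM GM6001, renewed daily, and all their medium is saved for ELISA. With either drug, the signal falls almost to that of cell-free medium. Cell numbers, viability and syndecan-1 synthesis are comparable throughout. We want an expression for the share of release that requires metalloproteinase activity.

Let each cell release syndecan-1 at an average rate m through metalloproteinase-dependent routes and b through all others. For N cells over time t, the blank-corrected amount with vehicle is V = Nt(m + b).

If a drug suppresses a fraction e of the first route, the treated amount is D = Nt[(1 − e)m + b]. Dividing and rearranging gives:

1 − D/V = e × m/(m + b).

The observed reduction is thus the desired share multiplied by the drug's effectiveness. A small reduction would be ambiguous, because these compounds can leave days of constitutive shedding nearly untouched even when it depends on ADAM17. That outcome would call for stable knockdown.

Here, however, both drugs bring D close to zero. The product is close to one, and since neither factor can exceed one, both must be close to one. The inhibitors have evidently worked.

Calculate 1 − D/V for each biological replicate as usual, and report its mean and confidence interval. Nearly all release requires metalloproteinase activity, although this does not identify an individual enzyme.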